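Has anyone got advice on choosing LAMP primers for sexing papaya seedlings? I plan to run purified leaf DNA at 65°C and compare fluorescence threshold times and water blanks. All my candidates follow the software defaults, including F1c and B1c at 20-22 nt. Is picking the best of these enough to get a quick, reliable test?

**Best answer:** You could miss a better assay, because shorter F1c and B1c segments often improve speed or background. Cut both from their 5′ ends to 18, 16, 14 and 12 nt, favoring segment Tm values above 45°C. The best length varies by set. The gain is established only for one gene at thousands of plasmid copies with guanidine, so run your uncut pair alongside on papaya DNA, including low inputs. Watch replicate positives and four blanks per pair for 90 minutes. Take the fastest pair that keeps every blank quiet and detects as often as the original.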